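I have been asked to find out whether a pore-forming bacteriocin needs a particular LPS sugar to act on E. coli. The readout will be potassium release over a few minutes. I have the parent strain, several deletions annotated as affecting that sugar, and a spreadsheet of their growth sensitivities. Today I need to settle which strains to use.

I should first ask what each enzyme does. Losing the transferase prevents attachment, whereas losing a precursor supplier may leave enough receptor for a low dose. With colicin N, ΔgalU releases potassium almost normally, while the transferase deletions ΔwaaG and ΔwaaF do not respond. My bacteriocin may differ, and the spreadsheet cannot settle it, since growth can overstate or understate an efflux response. I will pick a transferase acting at or before the sugar, and accept its deletion as my negative only if treated and untreated traces match at my dose and duration.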